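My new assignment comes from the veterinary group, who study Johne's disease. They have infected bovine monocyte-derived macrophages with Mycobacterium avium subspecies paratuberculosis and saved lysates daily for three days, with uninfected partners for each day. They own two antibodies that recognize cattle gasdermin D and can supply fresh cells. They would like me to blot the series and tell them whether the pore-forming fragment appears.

How will I recognize that fragment? In human THP-1 cells, mycobacteria can produce a pair of bands at 30–32 kDa. Different antibodies pick up both, although just the higher one runs with the canonical fragment. Approximate mass and agreement between our antibodies could therefore give me a false positive. That knowledge rests on one cell line, and primary cattle cells might show two bands, one or none.

First I need a comparator made from their own macrophages. I'll start with the THP-1 recipe, 100 ng/mL LPS for four hours and then 20 µM nigericin for half an hour, and confirm that it causes cleavage in bovine cells. Then I'll load it next to the series, 20 µg each, on a long-run 12% Bis-Tris gel and image lightly. Even a lone band must line up. If I can't tell, I'll combine comparator and sample in one well and look for splitting.

Only the matching band enters my calculation: its intensity over actin, divided by the same ratio for that day's uninfected partner. If the partner is blank, I'll stop at band/actin. Anything else remains unidentified, with unknown activity. A match will let me report cleavage, though it won't prove that pores formed.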